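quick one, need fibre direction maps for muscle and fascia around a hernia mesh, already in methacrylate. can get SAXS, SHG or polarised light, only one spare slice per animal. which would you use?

I'd use SHG. It works in methacrylate without consuming the slice, and resolves collagen right up to the mesh. Try 800 to 900 nm excitation with circular polarisation, tile the area, and collect autofluorescence too, which shows muscle direction if the myosin signal is weak. Test the power on a corner, since resin and dyed mesh can burn.

- Polarised light is better for a cheap, quick overview if the slice is thin, ideally 5 to 20 µm, although muscle, collagen and mesh can all appear bright.
- SAXS is better for averaging direction through a thick slice, around 0.5 to 1 mm, but Technovit 9100 can erase the collagen peaks that identify fascia even when the muscle peaks survive. Other methacrylates may differ, so test a patch of known fascia first.

If the slice is sawn, polish the face and collect the SHG backwards. Leave staining until last.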